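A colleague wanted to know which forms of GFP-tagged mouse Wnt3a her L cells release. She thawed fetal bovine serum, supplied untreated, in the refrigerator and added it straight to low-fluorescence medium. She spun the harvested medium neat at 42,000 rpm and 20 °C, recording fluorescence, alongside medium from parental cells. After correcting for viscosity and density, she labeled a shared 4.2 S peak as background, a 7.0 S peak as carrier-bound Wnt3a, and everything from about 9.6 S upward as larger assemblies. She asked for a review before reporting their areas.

Her reading is sound, and she can report the areas as planned. The main thing to establish in such a review is what happened to the serum before culture. Inactivation at 56 °C impairs its ability to form the complex between Wnt3a and the carrier afamin. The 7 S peak then shrinks, and the profile understates what intact serum would support. Her serum arrived untreated and went from the refrigerator into the medium, so that cause is absent. She has no need to repeat the culture or add purified afamin.

She should integrate each region of the sedimentation coefficient distribution and divide by the total area, stating how she handled the background. The 4.2 S peak is albumin-associated, consistent with its presence in parental medium. The 7.0 S peak fits the afamin complex, and the species near 9.6 S is best called a probable trimer.

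Large assemblies normally carry about half the signal with intact afamin, so a substantial fast region is no cause for concern. She should list the larger peaks without masses, because their positions move on dilution.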